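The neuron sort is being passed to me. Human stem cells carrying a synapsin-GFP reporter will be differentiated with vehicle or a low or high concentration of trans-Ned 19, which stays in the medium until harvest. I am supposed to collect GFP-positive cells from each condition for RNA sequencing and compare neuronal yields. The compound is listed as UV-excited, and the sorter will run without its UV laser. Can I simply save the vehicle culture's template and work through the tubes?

I shouldn't trust the template yet. With the UV laser off, trans-Ned 19 still adds signal to the GFP channel in mouse CD4+ T cells. Perhaps the compound itself is glowing, or perhaps it makes the cells more autofluorescent. Human neural cultures on our sorter could behave differently, but if they brighten too, GFP-negative cells will slip into a fixed gate. I would overstate the yield and sequence non-neuronal cells, and I can't regate a tube once it is collected.

So I'll differentiate the parental line, which has no reporter, with vehicle and the high dose. I'll dissociate and run both like the real cultures, then see whether treatment moves the population or puts more events in the vehicle gate.

If they look alike, the template stays. If not, my best bet is to draw each sort gate on parental cells given the same concentration for the same time. Differentiation is too slow to make those controls on sort day, so I'll plate the parental line in all three conditions from the start.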